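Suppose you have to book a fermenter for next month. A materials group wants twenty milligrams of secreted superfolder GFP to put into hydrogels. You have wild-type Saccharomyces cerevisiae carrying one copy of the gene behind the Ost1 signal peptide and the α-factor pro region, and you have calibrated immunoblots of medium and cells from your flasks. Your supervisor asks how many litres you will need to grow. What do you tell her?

First remove the pro region, then remeasure and divide twenty milligrams by your recoverable milligrams per litre. Today's blot could have you booking perhaps triple the volume, though that figure is inferred and labs disagree, so blot both strains. Why? The pro region mainly rescues posttranslational ER entry, and Ost1 already works cotranslationally. Your hybrid speeds ER export and does well in Pichia, but here Vps10 diverts more of it to the vacuole. For other proteins, fluorescent ones included, compare both designs and the complete α-factor leader for yield and processing.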